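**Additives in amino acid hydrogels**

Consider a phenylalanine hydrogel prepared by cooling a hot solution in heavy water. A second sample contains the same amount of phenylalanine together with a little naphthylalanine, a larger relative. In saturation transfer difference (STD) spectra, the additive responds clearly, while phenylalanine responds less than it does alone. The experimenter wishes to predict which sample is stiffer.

Such signals arise when molecules acquire saturation in fibres and carry it into solution. Either slower release or a larger dissolved pool can weaken them, so a decline fits any change in stiffness, or none. Since fibres have no fixed capacity, even a large, exchanging additive may enter without displacing anything.

Determine the gelator's solid fraction, 1 − visible/total, by quantitative solution NMR. Then seek broadened additive peaks in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Those peaks with more solid gelator favour stiffening, while less solid favours softening. Test the prediction rheologically.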